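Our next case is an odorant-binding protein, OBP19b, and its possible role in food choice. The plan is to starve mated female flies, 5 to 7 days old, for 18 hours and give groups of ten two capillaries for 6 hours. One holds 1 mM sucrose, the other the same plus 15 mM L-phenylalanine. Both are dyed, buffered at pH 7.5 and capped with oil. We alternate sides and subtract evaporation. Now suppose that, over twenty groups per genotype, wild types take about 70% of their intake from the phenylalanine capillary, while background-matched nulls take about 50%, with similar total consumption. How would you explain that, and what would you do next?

A two-capillary assay measures how flies divide their intake between solutions, so a share of 50% means indifference. Alternating sides balances position bias, subtracting evaporation leaves the volume drunk, and buffering removes pH as a cue. Odorant-binding proteins are secreted into the fluid around sensory dendrites, including those in taste hairs, where they can help hydrophobic molecules such as phenylalanine reach receptors.

We might wonder whether sucrose interacts with the taste of phenylalanine and creates the difference. However, both capillaries contain the same weak 1 mM sucrose for both genotypes, so sugar alone offers no basis for choosing. A general loss of sweet taste or appetite also fits poorly with the nulls drinking as much as wild types. Even if phenylalanine worked partly by making the sugar more appealing, wild types would still be responding to phenylalanine and nulls would not, so our conclusion would stand.

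We therefore read the result as evidence that OBP19b is needed for the normal preference for phenylalanine under these conditions. Wild types drink a little over twice as much of the supplemented solution, while nulls feed normally without discriminating. Our leading explanation is that the protein helps deliver the amino acid to taste receptors, although six hours of feeding also allows effects after ingestion to contribute.

Next, we would restore OBP19b in the cells that normally make it and ask whether preference returns towards 70%, treating each group of ten as one replicate. We would then record from labellar taste sensilla in wild-type, null and rescued flies, and test whether the purified protein binds phenylalanine. Binding, together with a reduced neural response in nulls that recovers on rescue, would place the protein at the detection step. Repeating the choice with other amino acids would tell us how selective its role is.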